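A cancer biologist would naturally assume that cells known to grow in soft agar will do so whenever it contains full serum. Yet several earlier days in reduced serum can nearly abolish one line's colonies, although the agar is unchanged. Nobody knows why.

Similarly, C57BL/6J mice that watch others receive a tone and a shock learn to fear that tone more readily. Housing the watchers alone from the day before weakens their later learning, again for unknown reasons. In both cases, a standard test partly reports what happened before it.

**Exercise**

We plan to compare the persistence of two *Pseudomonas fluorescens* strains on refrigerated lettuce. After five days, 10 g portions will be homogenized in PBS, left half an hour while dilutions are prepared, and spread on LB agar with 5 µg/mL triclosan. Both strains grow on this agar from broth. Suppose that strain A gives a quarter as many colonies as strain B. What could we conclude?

**Solution**

A holding period separates the sample from its test, and its influence may outlast it. The buffer corresponds to the reduced serum or solitary cage, and the selective plate to the later assay. Strain A might persist perfectly well and merely plate badly, so no conclusion about persistence is safe yet.

Matched controls help with the cancer cells and mice, but equal handling may not suffice here. In *P. aeruginosa*, about 30 minutes in PBS leaves cells viable yet can cut their colonies on LB-triclosan, by an amount that depends on strain and apparently on density. The cause is unknown, and *P. fluorescens* needs its own check.

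Hold each strain for 30 minutes in PBS and in LB broth, then divide triclosan counts by plain LB counts, using three independent cultures. If PBS pulls either ratio well below one, repeat the comparison with cool LB for every processing step, or with triclosan-free Vogel–Bonner minimal agar. Accept the replacement only if both strains give ratios near one and uninoculated lettuce gives negligible background.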